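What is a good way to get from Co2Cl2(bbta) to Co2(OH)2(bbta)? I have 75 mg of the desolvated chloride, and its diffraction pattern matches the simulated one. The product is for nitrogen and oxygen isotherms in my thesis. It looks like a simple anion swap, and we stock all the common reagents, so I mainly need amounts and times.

Give it three soaks in 1 M aqueous ammonia, using a fresh 75 mL each time, for about 24 hours apiece at room temperature. Then wash with water until the washings are no longer basic. You will find KOH in the literature, but it can leave enough Co(OH)2 to depress your isotherms even though the framework peaks survive. Excess ammonia delivers hydroxide gently while the solution changes remove chloride. Not every lab gets the same outcome, so measure leftover chlorine and check for impurities by diffraction and CHN analysis.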